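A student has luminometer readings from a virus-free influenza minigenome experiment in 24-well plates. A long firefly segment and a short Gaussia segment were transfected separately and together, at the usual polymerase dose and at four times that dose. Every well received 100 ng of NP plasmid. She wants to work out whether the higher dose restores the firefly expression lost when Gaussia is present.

NP stayed fixed while polymerase rose, which can depress output, especially from the longer segment. Let f and g be the fractions of their solo signals that firefly and Gaussia retain when paired. The normalised ratio is R = f/g, so paired firefly = R × g × solo firefly. If solo firefly falls far enough, R can rise while paired firefly drops. She should therefore divide raw paired firefly by its baseline value and claim rescue only above one. Raising NP alongside polymerase is likelier to succeed, but evidence is limited, so she should pilot it.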